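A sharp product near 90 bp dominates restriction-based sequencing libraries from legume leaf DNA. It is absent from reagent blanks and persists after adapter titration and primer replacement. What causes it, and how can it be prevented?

The likeliest cause is an off-target product from mitochondrial DNA, probably through partial annealing of the Illumina primers. This occurs in common bean PstI libraries, but needs confirming for other legumes or primers. The alternative is a short, high-copy restriction fragment from chloroplast DNA or a nuclear repeat such as a satellite, retrotransposon or ribosomal DNA. Clean blanks and the lack of response to adapter titration both argue against ordinary dimers.

First check the length your adapters and primers contribute. If it is around 60 to 70 bp, there is room for a small insert. If it is 120 bp or more, a truncated or misprimed product is more likely.

To distinguish these, process the same DNA without ligase and, separately, without enzymes. A true restriction fragment needs both, whereas mispriming needs neither. If available, also test purified nuclear, chloroplast and mitochondrial DNA. Then clone and Sanger sequence the band, or inspect overrepresented reads, and search against mitochondrial, plastid and repeat sequences.

For prevention, I would work in this order:

1. Deplete organelle DNA. Resuspend frozen, ground young leaf in 100 mM Tris-HCl at pH 8, 50 mM NaCl, 1% beta-mercaptoethanol and 0.5% Triton X-100, which dissolves organelle membranes. Spin at 200 g for 10 minutes, discard the supernatant and extract the nuclear pellet. Keeping plants in the dark mainly reduces starch and is not a dependable fix.
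2. Destabilize partial matches with two-step PCR, provided your primers can anneal at 72°C. After 2 minutes at 95°C, alternate 95°C and 72°C for 20 seconds each, finishing with 5 minutes at 72°C. Use a hot-start polymerase and the fewest cycles that give enough library, up to about 24. Check that the peak shrinks before size selection hides it.
3. Remove short fragments after ligation with 0.8x beads, calibrated on a ladder. Repeat after PCR, since misprimed products form during amplification. Gel selection at 200 to 500 bp gives a sharper cutoff and can rescue existing libraries.
4. If a true restriction fragment dominates, change enzymes after an in silico digest of the organelle and nuclear genomes. Methylation-sensitive enzymes avoid many nuclear repeats, but still cut plastid DNA, which is essentially unmethylated.

If you must retain the enzymes to match earlier data, cut that ligated fragment with an additional enzyme whose site is absent from your adapters, accepting the loss of some other loci.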